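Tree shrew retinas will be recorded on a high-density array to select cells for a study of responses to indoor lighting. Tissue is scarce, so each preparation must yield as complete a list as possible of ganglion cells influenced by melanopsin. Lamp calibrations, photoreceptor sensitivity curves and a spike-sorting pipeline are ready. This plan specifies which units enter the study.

Eligibility will rest on passing either of two screens, since they select largely distinct cells. Mouse work suggests that synaptic blockade with 10 s steps would alone supply only about a third of candidates, probably with an M1 bias.

The spectral screen will precede all drugs. Dark-adapted tissue will receive ten interleaved 10 s steps each of melanopsin-high and melanopsin-low light, 80 s apart. Both will transiently saturate rods and be matched for tree shrew cones. Qualifying units must fire more to the high light over the final 5 s or following 10 s (t-test, p < 0.0025), with no comparable advantage during the first 0.5 s, when rods and cones dominate.

The blockade screen will end the session. After 80 µM DNQX and 130 µM DL-AP4 eliminate flash responses, firing to ten bright 10 s steps at 460 nm must exceed baseline (p < 0.0025).

Assignments will remain putative. Evidence across laboratories is inconsistent, so the analyst must check onset matching and compare yields with anatomical counts in this species.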